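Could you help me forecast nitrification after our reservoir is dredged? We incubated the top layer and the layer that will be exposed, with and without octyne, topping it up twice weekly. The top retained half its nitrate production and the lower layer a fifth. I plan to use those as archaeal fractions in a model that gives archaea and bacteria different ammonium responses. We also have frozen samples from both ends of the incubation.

Hold off on the forecast, because that contrast could arise with almost no archaeal activity. Bacteria can withstand topped-up octyne to different degrees in different sediments.

Run bacterial amoA qPCR on your frozen samples. If copies increased in the octyne bottles, treat inhibition as partial. Then fit a two-group growth model to nitrate and both groups' gene counts, using treated and control bottles together and estimating residual bacterial activity for each layer. Carry the resulting uninhibited shares, with their uncertainty, into the dredging model. Your present fractions are upper limits.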